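A movement scientist would naturally assume that using every trial gives the best estimate of how strongly people correct their errors. Yet the opening trials, spent learning the task, depress the fitted rate, and the settled trials need fitting alone. Merging unlike processes can make a strong one look weak.

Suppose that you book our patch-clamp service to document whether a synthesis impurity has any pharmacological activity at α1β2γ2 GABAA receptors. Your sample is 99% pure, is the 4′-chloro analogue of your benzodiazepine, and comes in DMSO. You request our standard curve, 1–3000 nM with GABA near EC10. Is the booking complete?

That curve merges processes too. Inhibition at another site can depress classical-site potentiation much as early trials depress the correction rate. This is probably why some 4′-chloro compounds give flat curves, and your impurity could be wrongly cleared. Because the actions overlap in time, trimming the recording won't help.

Before calling it inactive, please book a second full curve with 3 µM flumazenil to block the classical site. Allow at least four independent experiments, with pre-application and time-matched controls. We will look for a concentration-dependent drop below the current with GABA plus flumazenil. If only that curve falls, we will report no net modulation alone, with inhibition unmasked by flumazenil.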